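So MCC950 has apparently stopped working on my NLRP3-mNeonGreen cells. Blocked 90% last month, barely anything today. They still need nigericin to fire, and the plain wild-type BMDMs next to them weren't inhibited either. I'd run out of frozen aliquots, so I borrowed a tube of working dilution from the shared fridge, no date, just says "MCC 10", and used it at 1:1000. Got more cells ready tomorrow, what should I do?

The borrowed tube is almost certainly the problem, since it also failed on wild-type BMDMs. If "10" meant a 10 µM working dilution, your 1:1000 gave just 10 nM, far below the usual 1–10 µM. It could also have deteriorated or been mislabelled. Nothing here suggests your line has changed.

Today, find powder or a dated frozen stock of known concentration. Make powder up at 10 mM in DMSO, using the molecular weight on the vial because the sodium salt and free acid differ.

Tomorrow, prime as usual and add inhibitor 30 minutes before nigericin, keeping it present through any medium change. Run these on your line, plus BMDMs if you have spares:

- Use LPS alone for the baseline.
- Use LPS, nigericin and matched DMSO for the full response.
- Test the new MCC950 at 10 µM (1:1000 from 10 mM), and at last month's dose if different.

I'd expect the block to return, so run your real experiment alongside. If verified compound also fails in both cell types, check the nigericin dose and timing, since excessive exposure kills independently of NLRP3. Try 5–10 µM for 45–60 minutes.

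If you can't get reliable stock by morning, passage the cells and wait, or run only the arms without inhibitor. Freeze the new batch in dated, single-use aliquots with the units written on them.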